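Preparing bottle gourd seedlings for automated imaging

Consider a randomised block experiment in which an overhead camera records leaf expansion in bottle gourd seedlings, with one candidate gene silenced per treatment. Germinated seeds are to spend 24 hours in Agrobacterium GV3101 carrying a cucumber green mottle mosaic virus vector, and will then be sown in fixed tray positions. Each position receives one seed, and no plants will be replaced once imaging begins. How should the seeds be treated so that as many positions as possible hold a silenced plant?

The usual approach is to prepare the bacteria at OD600 0.8–1.0, as for cotyledon injection, but in this soak a dense suspension silences fewer seedlings. With phytoene desaturase (PDS) as a marker, whose silencing bleaches the leaves, expect only about a quarter of seedlings to bleach at 1.0, against about nine in ten at 0.4. At the higher density, the camera would spend most of its time on plants with little or no silencing. It is less clear that 0.4 outperforms 0.6, but the loss at 1.0 is large.

Prepare the seeds as follows.

1. Germinate them until the radicles are 1–4 cm long.
2. Suspend the bacteria in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone, and adjust the final suspension to OD600 0.4. This adjustment matters most. Prepare PDS and empty-vector controls in the same way.
3. Place the seeds for each construct in a 9 cm dish and add about 40 ml of suspension, leaving the radicles partly exposed.
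4. Keep the dishes in the dark at 20–23°C for 24 hours.
5. Blot the seeds and sow them in their assigned positions.
6. Count bleached PDS controls three weeks after sowing.

The best density has not been determined for other species, vectors or soak times. Before changing any of these, soak about 30 seeds each at 0.2, 0.4 and 1.0 with the PDS vector, alongside an empty-vector control. Three weeks after sowing, count survivors and bleached plants per seed treated, so that dead seedlings count against a density. If every density does poorly, check the inoculum and try peeling the seeds. If every density does well, keep 0.4. Otherwise, take the one that gives the most bleached plants per seed.

The imaging design described here involves no such change, so fill its trays with seeds soaked at 0.4.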